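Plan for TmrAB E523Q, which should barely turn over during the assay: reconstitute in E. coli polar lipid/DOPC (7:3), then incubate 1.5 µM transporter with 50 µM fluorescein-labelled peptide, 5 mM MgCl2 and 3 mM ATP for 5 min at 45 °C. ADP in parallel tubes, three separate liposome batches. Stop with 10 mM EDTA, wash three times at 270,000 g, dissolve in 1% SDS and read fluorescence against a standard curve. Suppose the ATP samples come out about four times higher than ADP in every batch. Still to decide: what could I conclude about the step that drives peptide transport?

The fluorescence measures all labelled peptide that pellets with the liposomes, whether enclosed or stuck outside. Sticking to lipid or aggregated protein could therefore contribute, but to explain the result it would have to be four times greater with ATP than with ADP and survive EDTA and three washes. The tubes share lipid, protein, magnesium and heating, and TmrAB is thermostable, so such selective sticking is unlikely. Retention at the transporter's own site is also a poor explanation, because ATP-driven closure favours peptide release. Without transport, ATP and ADP should give similar backgrounds.

Residual hydrolysis is the other consideration. To account for uptake, it would have to occur in a substantial share of the transporting molecules within five minutes, contrary to this mutant's very slow turnover. The standard curve offers a useful check, since a single ATP-driven switch should deliver at most about one peptide per correctly oriented transporter.

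The fourfold excess would therefore support the conclusion that ATP binding, by closing the nucleotide-binding domains and switching TmrAB to the outward-facing state, is sufficient to drive a single round of peptide translocation. Hydrolysis and product release would then serve to reset the transporter for further rounds, although this experiment does not measure that reset directly.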